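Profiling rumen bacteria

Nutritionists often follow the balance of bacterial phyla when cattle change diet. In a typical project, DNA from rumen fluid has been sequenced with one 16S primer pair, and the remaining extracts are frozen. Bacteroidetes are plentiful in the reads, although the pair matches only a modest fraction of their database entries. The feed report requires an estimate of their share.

Do not present that share as a minimum. A poorly covered phylum can be inflated whenever its local members amplify better than the community average. Measure Bacteroidetes, other dominant groups, and total bacteria by qPCR on the frozen extracts. For each group, calculate read share / (group copies / total copies). Beyond replicate scatter, values above one suggest excess and values below one suggest loss. Compare these with weighted primer scores and plain mismatch counts, which may track reads better, although evidence is thin. Confirm important discrepancies by shotgun sequencing, because qPCR also relies on primers.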